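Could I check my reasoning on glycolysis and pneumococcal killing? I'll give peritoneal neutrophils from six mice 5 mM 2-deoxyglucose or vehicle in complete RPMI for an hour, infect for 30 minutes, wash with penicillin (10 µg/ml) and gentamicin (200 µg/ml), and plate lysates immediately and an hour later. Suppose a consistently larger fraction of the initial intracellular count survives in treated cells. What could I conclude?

Neutrophils get most of their ATP from glycolysis. They take up 2-deoxyglucose and phosphorylate it, but the product cannot continue down the pathway, so it accumulates and slows glucose use. Complete RPMI contains about 11 mM glucose, which competes with your 5 mM inhibitor, so I'd expect partial inhibition. The antibiotic wash deals with extracellular pneumococci, the first plating tells you how many live bacteria the cells hold, and the second tells you how many of those last another hour. Dividing one by the other separates killing from simple differences in uptake.

I do wonder whether the drug could just be killing the neutrophils, since dead cells would look like poor killers. For that to explain your result, a sizeable share would have to ingest bacteria and then die within the following hour, more often than in the vehicle group. Cells already dead at infection would take up nothing and so would hardly enter either count. The whole experiment lasts only about two and a half hours, and partial glycolytic inhibition with plenty of glucose present is unlikely to kill many cells that quickly. Any cells that did become leaky would also expose their bacteria to whatever antibiotic remained, which would lower recovery, whereas you are supposing higher recovery. So I don't think cell death is a credible explanation here.

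You could conclude that 2-deoxyglucose impairs the killing of ingested pneumococci, supporting your idea that neutrophils need glycolytic glucose metabolism to kill them efficiently. Calculate the later count as a percentage of the initial count for each condition, then compare treated and vehicle cells as pairs within each mouse, giving an n of six. If survival rose from, say, 20% to 50%, you would report that killing over that hour fell from 80% to 50%.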